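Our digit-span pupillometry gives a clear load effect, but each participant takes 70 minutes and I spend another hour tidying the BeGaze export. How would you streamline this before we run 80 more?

I'd script the cleaning first, then use your existing data to decide how much of the session to cut. A day or two of coding should save most of those 80 hours, and a 35 to 40 minute visit is a reasonable target.

Batch export raw samples from BeGaze with the same columns every time: participant, timestamp, both pupil diameters, gaze position, event labels and trial messages. Have one R script set zeros and blink samples to missing, remove about 100 ms either side of blinks, interpolate gaps up to 500 ms, low-pass filter at 4 Hz and subtract a baseline from the second before the first digit. Reject trials with over 30% missing before interpolation, and save one quality plot per person. Count that loss in the eye you analyse, since BeGaze's tracking ratio can stay high through long dropouts labelled as blinks. PupillometryR and gazeR cover most of this. If you currently match conditions by hand, send the trial number and load as tracker messages. Check the script against five people you've already cleaned.

To shorten the task, rerun your analysis using only each person's first 6, 8, 10 and 12 trials per load. Choose the smallest number that gives a stable effect, then add two for losses. Three loads, such as 3, 5 and 7 digits, with 12 trials each take about 15 minutes at 25 seconds per trial. Keep a longer sequence if overload is part of your question. If you're studying individual differences, decide on split-half reliability instead, aiming for about 0.8, which usually takes more trials.

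Keep the digit rate, retention pause and lighting as they are, and leave at least four or five seconds after recall so the pupil can recover. Save further time by moving questionnaires online and having responses typed and scored automatically, unless you need spoken recall to pool with the earlier sample.

Pilot the whole thing on three or four people, then freeze the settings. Run the script after every testing day, so a missing marker costs you one day's data at most.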